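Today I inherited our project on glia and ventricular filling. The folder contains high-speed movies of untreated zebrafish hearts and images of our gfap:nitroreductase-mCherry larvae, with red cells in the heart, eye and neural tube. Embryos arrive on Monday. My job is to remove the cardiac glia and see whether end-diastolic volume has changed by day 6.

Ordinarily I would soak the larvae in metronidazole, but that would hit glia throughout the nervous system. I could not attribute poor filling to the cardiac cells.

Caudal vein injection gives me a way to use this same line. My first worry is that such a tiny volume will be diluted to nothing, but the heart sits downstream and gets it before mixing is complete. My second is that metronidazole enters the brain. Entry alone does not kill, though; enough must arrive. The route can reduce cardiac signal while leaving retinal signal apparently unchanged.

I'll inject drug or matched vehicle within days 3 to 5, varying dose and frequency to find the least that works. On day 6, I'll subtract background and score heart and retina separately as 1 − treated mean / vehicle mean. Loss in both means I need less drug.

An unchanged retina cannot vouch for the brain, so that needs its own images. Any filling defect must also appear after controlled laser ablation before I trust it.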